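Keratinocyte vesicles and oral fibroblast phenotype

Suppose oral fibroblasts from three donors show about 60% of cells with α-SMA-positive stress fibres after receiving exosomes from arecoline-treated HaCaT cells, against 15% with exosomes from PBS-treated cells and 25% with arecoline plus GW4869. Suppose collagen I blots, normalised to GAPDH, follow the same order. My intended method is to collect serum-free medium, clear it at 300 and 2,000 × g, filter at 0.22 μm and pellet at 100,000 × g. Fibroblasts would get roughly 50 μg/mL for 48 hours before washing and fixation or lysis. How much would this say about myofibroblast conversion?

I first wonder whether the pellet could supply the proteins being measured. At 50 μg/mL I would be adding plenty of material, and some could stick through washing. But HaCaT cells are epithelial and should make little collagen I or α-SMA compared with activated fibroblasts. More decisively, adsorbed or engulfed protein would look punctate or diffuse. It would hardly put α-SMA into organised stress fibres in an extra 45% of cells. A lane of vesicles alone would check for any contribution to the collagen blot.

Next I think about the drugs, since arecoline can activate fibroblasts directly. It is small and water-soluble, so it should mostly leave with the supernatant. If tens of microlitres remained and ended up in several millilitres, I would expect roughly a hundredfold dilution, probably too much to explain this response. A PBS wash and repeat spin would reduce it further. GW4869 is poorly soluble and could carry over more readily, but that would affect only the inhibitor arm, leaving 60% versus 15% intact.

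Then there is the spin, which collects protein aggregates and other small vesicles along with exosomes. Serum-free collection removes the serum contribution, but does not make the pellet pure. Also, if I dose every arm at equal protein, I largely cancel any fall in vesicle yield caused by GW4869, so the 25% suggests less activity per microgram. That limits how precisely I can name the active material, without changing what the fibroblasts did.

I would take these results, if consistent across the three donors, as good evidence that the small-vesicle fraction from arecoline-treated keratinocytes drives myofibroblast conversion in culture. The fourfold rise in cells with α-SMA stress fibres is the central evidence, and collagen I supports it. Showing functional contractility would take a gel contraction assay, and attributing the effect strictly to exosomes would take further purification.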